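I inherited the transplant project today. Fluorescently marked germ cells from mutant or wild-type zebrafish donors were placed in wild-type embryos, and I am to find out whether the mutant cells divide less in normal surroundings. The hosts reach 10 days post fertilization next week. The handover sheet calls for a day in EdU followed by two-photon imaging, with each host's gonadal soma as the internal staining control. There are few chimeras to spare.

That control worries me. Host soma could label beautifully while dividing donor germ cells stay EdU-negative, hiding any genotype effect. I need a marker independent of uptake, so I'll stain for phospho-histone H3 alongside Vasa. Would it be too sparse? With tyramide amplification and nucleus-wide signal counted, something like half of normal germ cells should qualify. I'll compare the percentage of donor germ cells positive in stage-matched hosts. Reports on EdU conflict, so I'll also bathe spare wild types and see whether their germ cells stay blank while their numbers climb.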